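A vial can stay purple after ethanol has supposedly dissolved the stain from its bacterial film. Treated films can hold back more dye than controls, possibly because their cells attach more densely. Reading only the liquid then hides a real increase in staining.

In brain imaging, corrupted frames are deleted before analysis. Head motion averaged over the remaining frames omits the worst movements, so the data can look clean while results still depend on how much each person lost.

In both cases, inspecting what was kept cannot reveal what was selectively left out.

**Exercise.**

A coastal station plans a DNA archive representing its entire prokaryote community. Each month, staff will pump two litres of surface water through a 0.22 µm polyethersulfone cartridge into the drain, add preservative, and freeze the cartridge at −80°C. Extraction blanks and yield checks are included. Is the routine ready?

**Solution.** The drain receives the counterpart of the unread dye and deleted frames, and good DNA yields cannot expose that loss. Future users would underestimate small-celled taxa. Unlike dye in a vial, this material cannot be recovered later.

The routine needs changing. Expect about a tenth of the cells to pass, 9-15% with this membrane, enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Catch the outflow, and divide its cell count by the whole-water count every month, including dim cells. Collect its cells on a 0.1 µm filter and archive that beside the cartridge.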